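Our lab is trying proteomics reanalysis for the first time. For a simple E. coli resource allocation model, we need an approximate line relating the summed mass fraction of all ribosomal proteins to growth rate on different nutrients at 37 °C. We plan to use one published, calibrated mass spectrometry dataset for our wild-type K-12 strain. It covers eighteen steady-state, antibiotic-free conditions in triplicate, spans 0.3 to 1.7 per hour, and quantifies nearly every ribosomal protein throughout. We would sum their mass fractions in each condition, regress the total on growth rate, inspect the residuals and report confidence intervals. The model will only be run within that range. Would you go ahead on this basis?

A roughly linear relation between ribosome content and growth rate is the established expectation for E. coli in balanced growth, with nutrients setting the rate at a fixed temperature. The proposed use appears to sit within those conditions, but several departures deserve a check.

At very slow growth, inactive ribosomes and slower elongation can bend the relation. The dataset starts at 0.3 per hour, above the region where this matters most, and the model will not extrapolate. Any remaining curvature large enough to affect an approximate line should appear in the planned residual inspection.

Translation inhibitors, temperature changes and nutrient shifts can each move cells off the nutrient line. None applies to antibiotic-free, steady-state cultures at 37 °C. Strain differences and offsets between laboratories also fall away, because a single dataset for the same wild-type strain is being used.

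Measurement is the next possible weakness. The classical relation rests largely on RNA-to-protein ratios, whereas mass spectrometry must quantify small, basic ribosomal proteins that yield few suitable peptides. Missing values that increased at slow growth could steepen the slope, and raw intensities might not represent mass. Here the data are calibrated and nearly every ribosomal protein is quantified throughout. Summing about fifty proteins dampens their individual errors, and the few omissions should contribute little mass. A shared calibration bias could remain outside the confidence intervals, but it is unlikely to matter at the accuracy of a simple allocation model.

Finally, mass fractions are constrained to sum to one, which can mislead when they are read as absolute amounts. In this case the share of the proteome is precisely the quantity being modeled. Eighteen conditions in triplicate, across a nearly sixfold range of growth rates, are ample for estimating a slope and an intercept.

No objection survives the stated facts, and a clear, rising, approximately straight relation is very likely. The analysis can go ahead on this basis with nothing added.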